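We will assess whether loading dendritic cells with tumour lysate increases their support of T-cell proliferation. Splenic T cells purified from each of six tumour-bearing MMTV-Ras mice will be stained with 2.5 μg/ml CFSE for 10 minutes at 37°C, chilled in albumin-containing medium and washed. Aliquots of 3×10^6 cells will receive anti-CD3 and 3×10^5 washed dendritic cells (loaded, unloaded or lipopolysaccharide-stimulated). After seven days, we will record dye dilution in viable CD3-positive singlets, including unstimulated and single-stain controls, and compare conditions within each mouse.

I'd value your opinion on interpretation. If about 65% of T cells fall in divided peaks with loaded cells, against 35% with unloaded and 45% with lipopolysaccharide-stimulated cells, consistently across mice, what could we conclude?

You could conclude that lysate-loaded dendritic cells support more anti-CD3-driven T-cell proliferation than unloaded cells and, under these conditions, more than lipopolysaccharide-stimulated cells. Differences of 30 and 20 percentage points, consistent across six mice, are substantial.

Because the readout is dye intensity, I considered whether T cells in the loaded cultures could simply be dimmer without having divided. That would require unequal labelling or condition-specific dye loss. However, each mouse's cells are stained and washed before being split, so all three conditions start with the same brightness. The early fall in CFSE fluorescence mainly reflects loss of unbound dye and turnover of short-lived labelled proteins, which the aliquots share. There is little reason for washed dendritic cells to change this by the twofold step needed to mimic a division, and a general loss would shift the undivided peak without producing a series of halving peaks. Your unstimulated control locates that peak, and gating on viable CD3-positive singlets excludes dead cells and dendritic cells. The dilution can be read as division.

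Report the paired differences with the mouse as the unit of replication. Describe the 65% as the proportion of recovered T cells that have divided, since each responder contributes several descendants. As anti-CD3 stimulates polyclonally, the finding is that loading improves the dendritic cells' general support of proliferation, which is the question you set out to answer.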